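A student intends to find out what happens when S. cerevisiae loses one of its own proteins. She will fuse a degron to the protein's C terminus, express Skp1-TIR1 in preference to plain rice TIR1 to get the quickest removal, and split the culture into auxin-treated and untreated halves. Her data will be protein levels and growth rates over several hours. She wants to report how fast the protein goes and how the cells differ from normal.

A hasty report would call her receptor the quickest and her untreated half normal, though her design shows neither.

**1. What can she expect from each receptor?**

For GFP with a C-terminal degron, the fusion is the slower one. Nuclear GFP clears in about 20 minutes with plain TIR1 and about two hours with the fusion, while cytosolic GFP takes about two and three hours respectively. The fusion's advantage is that it preserves the reporter without auxin, where plain TIR1 lowers it by about 30%. The reason for these differences is unknown. The ranking isn't established for native proteins, so the figures only guide her sampling.

**2. How should she run the experiment?**

She needs the same tagged protein in strains with no receptor, plain TIR1 and Skp1-TIR1, together with an untagged strain. AID* capped on its outer end with Cup1, with each receptor under the ACS2 promoter, is a workable setup.

Before treatment, she measures abundance and growth in all four, using an assay that also detects the untagged protein. Comparing untagged with receptor-free cells reveals the tag's effect. Any further loss in a receptor strain is leak. This matters even with the fusion, since tagged native enzymes can show altered phenotypes with it in the absence of auxin. Whether the tag or residual leak causes that is unresolved.

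She then adds 1 mM NAA to all four in early log phase on glucose and follows the protein, sampling more often at first if it is nuclear.

**3. Which strain should she keep?**

If the tagged strain is abnormal with no receptor, she should first try another tag or terminus. If it is normal and plain TIR1 barely lowers the baseline, she should keep plain TIR1. If that receptor leaks more than she can tolerate, she should keep the fusion, provided it preserves her protein and depletes it fast enough.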